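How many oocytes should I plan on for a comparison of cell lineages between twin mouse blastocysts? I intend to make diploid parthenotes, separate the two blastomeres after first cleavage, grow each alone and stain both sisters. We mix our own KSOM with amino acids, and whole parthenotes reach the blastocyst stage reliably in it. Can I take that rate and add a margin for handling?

What stands out is that your embryos will be both parthenogenetic and split, while your rate comes from whole ones. Split parthenotes form blastocysts erratically in home-made KSOM(aa), even when it supports intact parthenotes and split fertilized embryos. Either group's rate will grossly overestimate your yield. Nobody knows the cause. This is established for B6C3F1 oocytes activated with strontium chloride and latrunculin B and grown at atmospheric oxygen, so under other conditions you need to find out whether it applies.

Begin with a commercial single-step human IVF medium, such as G-TL or Global. Before settling on numbers, share the pairs from one activation between that medium and yours. Keep sisters in the same medium, and grow intact parthenotes alongside. Record whether each pair gives two blastocysts, one or none. Surviving the split tells you little, because nearly all pairs do.

Switch unless your medium does equally well with the split parthenotes. Then divide the number of pairs you need by your own yield of complete pairs, and allow for losses at activation, splitting and imaging.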